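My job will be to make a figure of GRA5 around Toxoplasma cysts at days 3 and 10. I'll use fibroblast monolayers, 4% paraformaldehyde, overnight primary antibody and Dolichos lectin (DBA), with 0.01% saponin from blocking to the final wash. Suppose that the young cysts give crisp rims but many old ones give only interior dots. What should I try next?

My instinct would be to permeabilize harder. But interior dots would suggest that antibody is getting in, and my target would already have spent a night in something that disrupts membranes. Whatever opens a specimen can also carry off its less firmly attached parts. I recall that a protein forming foci in mildly heated yeast can be missing from the granule pellet, probably because the association fails during lysis.

For me, the damaging step would be the saponin soak. Stronger detergent would deepen the loss, and I'd end up illustrating a migration that I had manufactured. Good young rims wouldn't reassure me, because mature cysts are known to give up GRA5 more readily, even at 0.01%.

So I'll shorten the exposure. After fixing for 10 minutes and quenching with 0.1 M glycine, I'll apply 0.01% saponin for 10 minutes only. Block, antibodies, lectin and washes will all be detergent-free. If extraction is responsible, the old rims should be preserved. The pulse won't give DBA staining at day 3, so I'll find cysts by transmitted light, confirm with a bradyzoite marker, and show walls on companion coverslips kept in saponin.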